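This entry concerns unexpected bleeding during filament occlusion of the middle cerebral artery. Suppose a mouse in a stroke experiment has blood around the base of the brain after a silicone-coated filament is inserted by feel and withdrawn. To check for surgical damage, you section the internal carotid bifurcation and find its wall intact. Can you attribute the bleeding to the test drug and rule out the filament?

An intact bifurcation does not rule out perforation. In mouse models of deliberate perforation, filaments can pierce the intracranial internal carotid short of its bifurcation. Treat this as a possibility with your coated filament too, since its path was unseen.

Try collecting the full intracranial carotid from the canal onward, including the origins of the middle and anterior cerebral arteries, and section from the proximal end. Even this may not recover the tear. Unless you find the source, record it as undetermined, and do not blame the drug on the strength of these sections.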